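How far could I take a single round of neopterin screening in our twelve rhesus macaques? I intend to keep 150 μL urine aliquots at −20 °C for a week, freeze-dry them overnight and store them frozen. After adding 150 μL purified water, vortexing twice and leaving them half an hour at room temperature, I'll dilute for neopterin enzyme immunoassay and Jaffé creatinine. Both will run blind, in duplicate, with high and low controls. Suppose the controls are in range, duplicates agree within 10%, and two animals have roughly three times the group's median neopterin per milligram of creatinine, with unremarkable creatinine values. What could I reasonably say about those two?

You could reasonably say that those two had markedly higher urinary neopterin than their group at the time of sampling, consistent with greater cell-mediated immune activation. That justifies a veterinary look and repeat sampling, though it isn't a diagnosis.

A threefold difference is far beyond your duplicate variation of 10%, and the assays were blind with controls in range. Dividing by creatinine accounts for urine concentration, and the unremarkable creatinine values mean that a small denominator isn't creating the high ratios. The median of twelve is also little affected by two high animals.

Could freeze-drying have produced the difference? It would have to remove about two thirds of the neopterin from most samples while sparing those two, or remove a similar share of creatinine from those two alone. Both are small molecules that tolerate freezing and drying well, and you are restoring the original volume, in which they were already dissolved, with mixing and half an hour to stand. Any modest loss shared by the tubes would leave each animal's ratio to the median unchanged. The processing is not a credible explanation for your result.

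Biologically, neopterin is released by monocytes and macrophages responding mainly to interferon gamma. It often rises with viral or intracellular bacterial infections, but also after vaccination and in other inflammatory conditions. One sample therefore can't identify the cause or distinguish a brief response from a persistent one.

I would report them as having "creatinine-corrected urinary neopterin approximately three times the group median, suggesting immune activation at sampling." Review their recent clinical and procedure records, have them examined, and collect two or three more samples over the next few weeks. A return towards the median would fit a transient episode, while sustained elevation would warrant a fuller workup.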